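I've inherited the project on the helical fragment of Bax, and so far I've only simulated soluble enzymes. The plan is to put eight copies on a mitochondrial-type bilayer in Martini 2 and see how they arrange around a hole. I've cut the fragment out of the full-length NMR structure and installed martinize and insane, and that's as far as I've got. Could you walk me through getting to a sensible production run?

Start with martinize, using Martini 2.2 and an explicit -ss string. That assignment stays fixed, and the helix in folded Bax may differ on membranes, so check published fragment data. If they indicate a membrane-spanning helix, assign H throughout, since a hinge can trap peptides in the hole as U shapes for microseconds. This may not hold for Bax, so test any doubtful kink both ways and count spanning and U-shaped copies. Match the termini to the experimental peptide.

Use insane for about 500 lipids, roughly 50:30:10:10 PC:PE:PI:cardiolipin, with 150 mM salt and 10% antifreeze water. Open a hole of about 2 nm radius, hold it with a cylindrical flat-bottomed restraint on the tails, and scatter the peptides nearby.

Minimize, then equilibrate for 100 ns, raising the timestep from 2 to 20 fs. Run three independent 10 µs replicas at 310 K with semi-isotropic pressure coupling, reaction field and 1.1 nm cutoffs.

Finally, release the hole alongside a peptide-free control. Martini 2 exaggerates aggregation, so treat tight clusters cautiously.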